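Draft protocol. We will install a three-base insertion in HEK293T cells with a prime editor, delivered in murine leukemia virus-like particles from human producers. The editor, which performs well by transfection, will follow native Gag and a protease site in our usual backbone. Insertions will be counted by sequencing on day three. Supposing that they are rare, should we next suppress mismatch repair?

Comments. Moving from transfection to particles also turns a free enzyme into the tail of another protein. Its output then depends on that protein's coding sequence, and scarcity can pass for poor activity. You might manipulate repair while the particles remain short of editor.

Native Gag codons do limit the packaging of the base editor AncBE4max, although it expresses well unfused. Whether prime editors benefit from recoding is untested, but I would check supply before repair.

1. Give the fusion's Gag human-optimized codons, keeping the protein sequence and helper the same.
2. Make old and new particles together, and compare Cas9 per unit of p30 by ELISA.
3. Titrate both, and compare insertions at equal doses. A supply limit should show as more cargo with more editing.
4. If cargo is unchanged, check expression and the fusion-to-helper ratio. If it rises without more insertions, turn to guide loading, release and repair.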